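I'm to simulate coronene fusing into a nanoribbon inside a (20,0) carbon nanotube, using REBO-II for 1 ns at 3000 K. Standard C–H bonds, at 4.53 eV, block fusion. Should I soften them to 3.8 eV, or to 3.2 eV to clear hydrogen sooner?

The second option assumes that more push buys more product. But hard driving often opens a competing route that consumes what I want. Short peptides in a mass spectrometer can give less fragment signal at higher collision energy, probably because the useful fragments get destroyed too.

My push is bond weakening, and the known competitor is curling. Hydrogen caps a ribbon's edges and keeps it flat, so at 3.2 eV I risk cages or an inner tube.

Ribbons need a narrow window, roughly 3.7–4.0 eV in an (18,0) tube. I can only suspect that my wider tube behaves similarly. I'll start at 3.8 eV, raising the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹, then scan 1.50–1.57 in steps of 0.01. I'll keep the value giving many hexagons, a flat product and hydrogen still on its edges.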